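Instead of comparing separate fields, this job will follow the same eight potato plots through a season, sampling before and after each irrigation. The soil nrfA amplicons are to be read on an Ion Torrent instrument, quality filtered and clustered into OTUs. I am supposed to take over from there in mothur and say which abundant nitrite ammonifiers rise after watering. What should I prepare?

The main thing to prepare is the reference database. Repeated sampling affects my statistics, but I am still naming nrfA from cropped soil. With FunGene's plain lineages, many abundant OTUs that respond to treatment come back simply as Bacteria, and clade-labeled references leave far fewer that way. That is known from one agricultural soil setting, so for this design and instrument I expect it without taking it as guaranteed.

I need references with established clades, together with soil clones belonging to those clades, padded wherever ranks are missing. I will attach the clade to all six ranks, going by the gene's assignment and ignoring what the organism is called. It is unclear whether those labels or the nearer references do the work, and this covers either.

Classification will use classify.seqs with `method=wang` and `cutoff=50`, a reasonable bootstrap threshold that may not be the best. Extra names are not necessarily more accurate ones, and the broad seasonal pattern should look much the same. My table will give each responder's clade and deepest supported taxon, list clone-only matches as clades, and mark the remainder unclassified.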